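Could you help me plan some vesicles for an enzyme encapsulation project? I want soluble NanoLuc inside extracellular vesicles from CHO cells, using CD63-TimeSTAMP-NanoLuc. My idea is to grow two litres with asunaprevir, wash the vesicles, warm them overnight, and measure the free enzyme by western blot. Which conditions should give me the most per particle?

A free band appears when the linker cuts itself, probably after CD63 has carried the cargo into forming vesicles. With CD63-TimeSTAMP-Cre from Expi293F cells, cutting does not advance after isolation, so drug-treated batches stay tethered while untreated ones contain free cargo. Your two litres could be wasted that way.

First make small CHO batches with 0 and 3 µM asunaprevir. Blot equal particle numbers before and after 24 hours at 37 °C. Scale up without the drug unless it gives more free NanoLuc per particle, and include warming only if that band strengthens.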